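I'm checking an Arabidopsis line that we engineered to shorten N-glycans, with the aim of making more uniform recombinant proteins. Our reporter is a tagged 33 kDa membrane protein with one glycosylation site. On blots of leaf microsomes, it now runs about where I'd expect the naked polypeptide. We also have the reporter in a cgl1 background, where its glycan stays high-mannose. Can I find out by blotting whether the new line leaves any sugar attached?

You may be able to, and your cgl1 plants provide the test. Digesting their reporter with Endo H gives a standard bearing one GlcNAc, and digesting it with PNGase F gives a standard bearing none. A molecular weight ladder cannot make that 0.2 kDa distinction, but these two products can separate visibly for a membrane protein as small as yours. Detergent binding, conformation and charge all contribute to where they run.

Start by solubilizing cgl1 microsomes. Try 1% SDS at room temperature if the reporter clumps on heating. Keep one aliquot untreated, and digest one to completion with each enzyme. The PNGase F tube needs a nonionic detergent such as NP-40 before the enzyme goes in, or the SDS will inhibit it.

On a long gel, load the untreated aliquot, the Endo H digest, the PNGase F digest and then your engineered line. Dilute until the bands are narrow and evenly matched. You hope to see a clear descent from lane one to lane two, followed by a small descent to lane three.

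Repeat the run before interpreting lane four. Single-sugar separation has only qualitative support from one protein, and your reporter may behave differently. If lanes two and three merge, this blot cannot answer your question. If they consistently separate, a reporter level with lane three is probably bare, and one slightly above it probably retains sugar. Bear in mind that PNGase F turns the attachment asparagine into aspartate, which could itself move the standard.

Finally, digest the engineered line's reporter with PNGase F. Movement confirms a remaining N-glycan, but lack of movement proves little, especially in plants. Core α1,3-fucose blocks this enzyme, a solitary GlcNAc resists it, and a tiny shift may escape detection. To specify which sugars your product carries, you will need mass spectrometry or NMR.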